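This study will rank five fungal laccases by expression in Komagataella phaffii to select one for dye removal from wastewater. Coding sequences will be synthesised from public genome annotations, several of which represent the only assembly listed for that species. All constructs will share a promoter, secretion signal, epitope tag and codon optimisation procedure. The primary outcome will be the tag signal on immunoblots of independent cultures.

**Rationale.** No difference will be attributed to species until the underlying sequences have been independently confirmed. Matched constructs control for design choices but reproduce any error in a reference. The precedent is RefSeq rhesus lymphocryptovirus gH, where a suspected misassembly near codon 614 eliminates a cysteine and greatly weakens expression while leaving the reading frame intact.

**Sequence confirmation.** We will identify the submission behind each annotation and treat all derived records as one source. We will then obtain independent reads, preferably from the same isolate, or sequence the gene from that isolate's DNA.

Both translations will be aligned with several other laccases. Every discrepancy will be reviewed, with no exemption for high identity, since five wrong residues in 500 still give 99%. Lost conserved cysteines, introduced prolines and mismatch runs adjoining gaps will prompt inspection of the native DNA for a shifted and restored frame. The version supported by both reads and conservation will enter the ranking, with constructs rebuilt as necessary.

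**Measurement.** Disputed and corrected versions will be expressed alongside a confirmed laccase in the same vector with the same tag. Lysates will be loaded at equal total protein in twofold dilutions. Expression will be calculated as unsaturated, background-subtracted band intensity divided by lane total protein. Culture medium will also be blotted, so that efficient secretion is not mistaken for poor expression.

**Interpretation.** Recovery after changing only the disputed segment will assign the deficit to that segment. Where sequences agree or correction fails, we will assess integration, copy number and solubility before inferring a biological difference.

**Limits.** The precedent concerns a single gene, so we assume neither an error rate nor an effect size. Recovery would not by itself demonstrate a disulfide defect, and confirmed laccases may still differ in yield.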